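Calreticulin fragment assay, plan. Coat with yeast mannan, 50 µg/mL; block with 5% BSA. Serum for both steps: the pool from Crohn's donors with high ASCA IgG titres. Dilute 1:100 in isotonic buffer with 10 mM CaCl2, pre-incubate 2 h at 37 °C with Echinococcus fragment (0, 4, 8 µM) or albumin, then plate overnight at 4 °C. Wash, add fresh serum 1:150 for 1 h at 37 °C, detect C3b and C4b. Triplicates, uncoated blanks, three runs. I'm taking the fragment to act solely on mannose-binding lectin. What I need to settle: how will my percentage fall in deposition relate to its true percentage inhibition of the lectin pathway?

Your serum choice matters here, because ASCA are antibodies against yeast mannan, the very material on your plate. They will bind during the overnight step, survive washing and recruit C1q. Isotonic buffer with calcium supports C1, so the classical pathway will deposit both C4b and C3b alongside the lectin pathway. With donors selected for high titres, dilution to 1:100 is unlikely to remove this contribution, and it could dominate. Uncoated blanks won't reveal it because it depends on mannan.

The fresh serum also supplies MBL that has never met the fragment, which can occupy free mannan and restore some deposition. That is probably a smaller effect, but it acts in the same direction.

Your percentage fall will therefore underestimate true lectin pathway inhibition, possibly severely. Roughly, it equals true inhibition multiplied by the lectin pathway's share of the signal. If that share were 25%, for example, 80% inhibition would appear as a 20% fall, and saturation could hide even that. Use ASCA-negative, MBL-sufficient serum, ideally with high salt (about 1 M NaCl) during binding to exclude C1, provided the fragment still binds. Then develop with purified C4 or ASCA-negative, MBL-deficient serum, and use a mannose or anti-MBL control to establish the floor.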